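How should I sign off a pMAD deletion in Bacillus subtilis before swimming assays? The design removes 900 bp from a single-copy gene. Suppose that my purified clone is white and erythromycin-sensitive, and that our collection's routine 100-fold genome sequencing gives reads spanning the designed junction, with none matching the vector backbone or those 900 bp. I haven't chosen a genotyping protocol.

Best answer: A claim that a gene is gone needs evidence reaching beyond its old position, since a local test is blind to copies elsewhere. With pMAD, a clone can carry just such a copy behind a perfect junction, and expression from it could conceal a swimming defect.

That danger depends on the rest of the genome going unexamined. Deep sequencing samples all of it, and those 900 bp would yield reads wherever they lay. In the case you describe, the data establish the junction, plasmid loss and absence of the gene together. Record that result as your verification, freeze the clone and start the assays. No further PCR is needed.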